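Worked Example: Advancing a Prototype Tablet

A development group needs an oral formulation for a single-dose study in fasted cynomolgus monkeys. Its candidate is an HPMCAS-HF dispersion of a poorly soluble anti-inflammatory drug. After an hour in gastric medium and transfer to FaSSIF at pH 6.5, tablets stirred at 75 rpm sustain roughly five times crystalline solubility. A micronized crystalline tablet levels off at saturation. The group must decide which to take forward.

A hasty rejection of the dispersion, based on its polymer alone, would discard the better candidate over conditions this study does not involve. The concern with HPMCAS-HF arises after a meal, when the monkey's intestine is reportedly at pH 5–6 and the stomach empties slowly. Toward pH 5, the carrier scarcely dissolves, and drug may crystallize before it escapes. For fed dosing, one therefore measures release across that interval and looks for crystals in the solids, since success at pH 5.8 can conceal a risk of reduced, late absorption.

Here the animals are fasted. FaSSIF is the appropriate intestinal medium, and the transfer experiment has already shown that the tablet performs after an hour in gastric fluid. A series of acidic fed media would not inform the choice.

The customary comparison applies. Divide each dissolved concentration by crystalline solubility in FaSSIF, and compare the height and duration of the curves. The dispersion holds a ratio near 5 against the micronized tablet's 1, so it advances with a normal fasted sampling schedule. The study will establish how much exposure it actually gains.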